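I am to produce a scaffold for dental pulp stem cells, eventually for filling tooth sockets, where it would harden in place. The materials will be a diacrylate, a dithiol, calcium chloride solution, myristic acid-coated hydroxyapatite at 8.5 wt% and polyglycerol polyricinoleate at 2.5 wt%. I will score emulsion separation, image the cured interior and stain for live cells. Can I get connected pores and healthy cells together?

The amounts look right for a compromise, with modest interconnection. What my brief leaves out is when the surfactant enters. I would ordinarily weigh it in with the particles, but the preliminary evidence is that no stable emulsion forms that way. Saving it until all the water is in leaves closed pores, again on thin evidence.

So I will split the water three ways and shake in two portions separately, in 25-second bursts. Then I will add the surfactant in an equal mass of dithiol and shake in the rest. That sequence gives stable emulsions and connected pores.

Results aren't uniform across labs, so I want small surfactant-first and surfactant-last batches alongside, with the same dose, dilution and shaking. I must crack open anything that cures and look for windows by electron microscopy, however good the emulsion looked.

Nobody can wash a foam that sets in a socket, so my cells go on unwashed pieces. Cutting particles to 5% would open the structure but hurt attachment and viability. I will start at 8.5% and keep the simplest order that passes all three checks.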